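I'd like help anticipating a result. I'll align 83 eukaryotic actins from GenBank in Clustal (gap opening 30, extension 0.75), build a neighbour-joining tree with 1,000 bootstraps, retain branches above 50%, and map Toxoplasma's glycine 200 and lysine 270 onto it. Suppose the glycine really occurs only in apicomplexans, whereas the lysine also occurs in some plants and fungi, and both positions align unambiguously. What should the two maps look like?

Let's start with what these tools were built for. Progressive alignment and neighbour joining suit homologous sequences with recognisable similarity and distances that aren't saturated by repeated substitutions. Actin fits well: it is about 375 residues long, highly conserved and has few gaps, and we know both positions align unambiguously.

Could neighbour joining manufacture the distributions? We read each residue from the alignment, so changing the method can rearrange the tips but cannot change which organisms carry glycine or lysine. It could affect how many origins we infer, particularly if divergent protist actins attract one another as long branches. But to make all the lysine carriers a single exclusive group, it would have to pull selected plants and fungi away from their own relatives and place them with apicomplexans. That is very unlikely, and these two columns contribute little to the overall distances.

We also rely on having enough variable sites to resolve branches, and here actin's conservation costs us something. Several deep branches will probably fall below 50% and collapse, and divergent apicomplexan paralogues may sit apart from the main group. That limits our reconstruction of ancestral states, but we need only recognise the major groups to see the contrast.

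So when we colour the tips, we should see glycine 200 confined to apicomplexans, most likely as one cluster containing Toxoplasma, with other residues, mainly serine, elsewhere. That is consistent with a single origin within or at the base of that lineage. Lysine 270 should appear in Toxoplasma and whichever relatives share it, plus separate patches among plants and fungi, interspersed with other residues such as methionine. We would read that as a patchy distribution suggesting repeated substitution, although the map alone may not distinguish independent gains from ancient presence followed by losses.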